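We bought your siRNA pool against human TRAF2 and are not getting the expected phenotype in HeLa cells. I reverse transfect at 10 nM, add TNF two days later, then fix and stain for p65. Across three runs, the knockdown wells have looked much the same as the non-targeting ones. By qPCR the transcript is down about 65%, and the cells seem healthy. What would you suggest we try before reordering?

The likeliest explanation is that enough TRAF2 protein remains to drive p65 into the nucleus, especially at a saturating TNF dose. A 65% drop in transcript can leave this pathway largely intact. Before reordering, we suggest checking the following, in order:

- The knockdown may be too shallow. Compare 10, 25 and 50 nM at 48 and 72 hours, with matched non-targeting controls, and blot for TRAF2, aiming for at least 80% loss. If a positive control siRNA also underperforms, optimise lipid amount and cell density.
- Strong stimulation may hide a partial defect. Try 0.1, 1 and 10 ng/ml TNF, fixing at 10, 20 and 40 minutes. Measure nuclear to cytoplasmic p65 ratios per cell, since positive or negative scoring misses weaker responses.
- The pathway may be compensating. TRAF2 loss alone can leave substantial NF-κB activation, with TRAF5 providing redundancy in some cells. JNK activation depends more heavily on TRAF2, so check phospho-JNK after 10 to 15 minutes of TNF.

The quickest way to distinguish these is one blot at 72 hours for TRAF2, phospho-JNK and IκBα, with and without TNF. If TRAF2 is gone and phospho-JNK falls while IκBα still degrades, the pool works, and you should switch readout or try co-depleting TRAF5. If TRAF2 persists despite efficient transfection, send us those results and the lot number so we can discuss alternative sequences.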